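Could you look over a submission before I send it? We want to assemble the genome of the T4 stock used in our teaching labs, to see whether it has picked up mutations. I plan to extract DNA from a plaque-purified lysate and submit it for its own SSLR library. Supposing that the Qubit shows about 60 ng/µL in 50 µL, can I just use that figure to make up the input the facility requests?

Yes, that reading is adequate. It would give you about 3 µg by Qubit, which is ample for a library and a repeat.

T4 needs special planning when it shares a pool with other genomes and their read percentages are the result. There, its sugar-coated, hydroxymethylated DNA ends up with around two to three and a half times the share expected from Qubit after single-stranded ligation. Your library will hold one genome, and you want its sequence. There are no proportions between phages to distort, so a NanoDrop comparison or correction factor would not alter your answer.

Divide the requested mass by your Qubit concentration to get the volume. For a request of 300 ng, that would be 5 µL. Ask for about hundredfold coverage, which is roughly 17 million bases for a 169 kb genome. Trim the adapters, assemble, map the reads back to confirm the consensus, and compare it with the T4 reference.

Send the aliquot as planned and freeze the remainder.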